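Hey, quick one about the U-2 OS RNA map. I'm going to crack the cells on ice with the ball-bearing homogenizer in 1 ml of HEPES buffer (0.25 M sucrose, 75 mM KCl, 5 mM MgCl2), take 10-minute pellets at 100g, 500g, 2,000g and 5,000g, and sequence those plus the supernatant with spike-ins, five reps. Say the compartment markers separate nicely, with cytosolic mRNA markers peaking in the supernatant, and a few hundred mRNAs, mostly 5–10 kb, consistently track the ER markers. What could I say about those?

You could call those mRNAs ER-associated, in the sense that they reproducibly co-fractionate with ER.

Their length made me wonder whether they could pellet on their own as big polysomes, which your magnesium will preserve, but the spins are too gentle. As a rough estimate, even a 300S polysome moves only about a millimetre in 10 minutes at 5,000g, in a liquid column around two centimetres tall. That would put something like 5% in your last pellet and leave the bulk in the supernatant, so a long, free mRNA would still look cytosolic. To follow the ER profile, it needs to be riding on something much larger, such as a membrane fragment. Your cytosolic markers staying up also argues against general trapping or aggregation.

I'd report the set and annotate it for signal peptides and transmembrane segments. Transcripts encoding those fit ordinary co-translational targeting, and plenty of receptors and matrix proteins have mRNAs that long. The rest are candidates for other routes to the ER, although the profiles won't tell you how they attach.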